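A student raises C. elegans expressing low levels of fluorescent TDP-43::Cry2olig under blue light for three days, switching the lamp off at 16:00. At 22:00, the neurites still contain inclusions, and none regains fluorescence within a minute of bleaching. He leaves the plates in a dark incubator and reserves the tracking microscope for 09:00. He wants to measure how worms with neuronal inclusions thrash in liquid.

**What will the neurons probably look like at 09:00?**

After seventeen dark hours, expect mainly nuclear fluorescence and few neurite inclusions. These structures can stay immobile for six hours but dissolve at around twelve. One minute of observation misses such slow loss.

**How can he find the usable testing period?**

The twelve-hour value is rough and other labs' findings vary, so he should check his strain. He images different cohorts at 0, 1, 6, 12, 16 and 24 hours to avoid reactivation, with Cry2olig-only worms in parallel. He counts inclusions within 20 micrometers of the cell body and computes R(t) = [N(t) − D(t)] / [N(0) − D(0)], using illuminated (N) and age-matched unilluminated (D) means. Testing belongs where R is near one.

**How can he keep a morning booking?**

He should shift illumination to end at 09:00, begin at once, finish by 15:00 and confirm inclusions in siblings. His controls are the same strain kept dark and illuminated Cry2olig-only worms. The original schedule tests recovery, where weak thrashing might reflect earlier damage.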